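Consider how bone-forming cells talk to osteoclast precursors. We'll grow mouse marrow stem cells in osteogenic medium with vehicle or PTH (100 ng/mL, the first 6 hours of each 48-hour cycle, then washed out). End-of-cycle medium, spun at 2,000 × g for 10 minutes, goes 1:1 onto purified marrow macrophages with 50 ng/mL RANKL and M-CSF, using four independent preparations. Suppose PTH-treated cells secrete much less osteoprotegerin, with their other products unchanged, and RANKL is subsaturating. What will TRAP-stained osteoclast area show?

Osteoprotegerin is a soluble decoy receptor that binds RANKL and keeps it from activating RANK on osteoclast precursors. It remains in the supernatant at 2,000 × g, so both conditioned media will carry it to the macrophages. With equal RANKL added, medium containing less osteoprotegerin leaves more RANKL free, and because RANKL is subsaturating, the precursors can respond to that difference.

The main concern is whether the added RANKL swamps the decoy. At 50 ng/mL, soluble RANKL is roughly 1 nM as a trimer, and a final osteoprotegerin concentration of 10 ng/mL is roughly 0.1 nM as a dimer. A difference of only about 1 ng/mL would therefore do little, whereas tens of ng/mL would neutralise a meaningful share. Dense osteogenic cultures are strong producers and can plausibly accumulate several to tens of ng/mL over 42 hours, before the twofold dilution. Fusion also tends to rise steeply with available RANKL, so partial neutralisation can visibly change area. This bears on the size of the effect and gives no reason for it to reverse.

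Carried-over PTH is a much smaller concern. It is washed out 42 hours before collection, and purified macrophages have little direct response to it. Contaminating stromal cells could respond, but that would require both appreciable contamination and appreciable residual hormone, which is unlikely here.

TRAP-positive osteoclast area should be greater with medium from PTH-treated cells than with medium from vehicle-treated cells, with more and larger multinucleated cells. This reflects relief of inhibition, so the area should approach that obtained with RANKL and M-CSF in comparable unconditioned medium. The fold increase depends on the absolute osteoprotegerin concentration in the vehicle medium and will be modest if that is low.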